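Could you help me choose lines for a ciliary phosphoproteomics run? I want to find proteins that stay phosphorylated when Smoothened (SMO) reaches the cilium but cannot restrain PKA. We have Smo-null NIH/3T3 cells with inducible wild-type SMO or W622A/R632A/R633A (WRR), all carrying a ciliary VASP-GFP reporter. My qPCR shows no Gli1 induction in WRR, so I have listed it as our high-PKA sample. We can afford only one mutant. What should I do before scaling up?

Hold off on WRR. It can lower ciliary phospho-VASP even though it fails to induce Gli1, so your supposed high-PKA sample could read as low as wild type. Choose the mutant by measuring the reporter separately from transcription.

A635S is the better candidate. It is designed to convert SMO's PKA pseudosubstrate into a substrate, which PKA is thought to phosphorylate and release. It also fails to induce Gli1, but it weakens suppression, although the signal may stay below the null level.

1. Make the A635S line and run a pilot beside null, wild-type and WRR cells. Match ciliary SMO levels, because excess protein could conceal a partial defect.
2. Give 100 nM SAG for 24 hours, and harvest parallel wells for Gli1 mRNA.
3. Give the imaging wells 100 nM forskolin for 15 minutes, then stain for phospho-VASP. Adjust forskolin to an intermediate response, and verify that H89 blocks it.
4. Outline cilia on GFP in sum projections and expand each mask by about ten pixels. Subtract the surrounding ring's mean from the ciliary mean in each channel. Divide corrected phospho-VASP by corrected GFP, and compare biological replicate means.
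5. If a mutant still suppresses, test Gαi/o dependence with 100 ng/mL pertussis toxin for 16 hours. Confirm that this treatment blocks suppression by SSTR3.
6. Record both readouts, and scale up a mutant only if its ratio is reproducibly above wild type.

The pilot matters because the evidence is limited to tagged, inducible SMO in fibroblasts, and findings vary among labs. If WRR reads low for you, describe it as suppressing the reporter without activating transcription. That result would not establish normal PKA binding or tell you about PKA elsewhere in the cell.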